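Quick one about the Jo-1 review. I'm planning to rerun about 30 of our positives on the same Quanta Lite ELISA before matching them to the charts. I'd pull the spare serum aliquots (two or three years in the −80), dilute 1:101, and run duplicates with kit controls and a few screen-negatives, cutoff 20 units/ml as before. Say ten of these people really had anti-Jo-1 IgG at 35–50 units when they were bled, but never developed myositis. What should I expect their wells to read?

My first thought is whether the antibody could have faded in storage. To fall below 20 units, a sample at 35 would have to lose over 40% of its reactivity, and one at 50 would have to lose 60%. IgG in serum is very stable at −80, and two or three years in a sealed spare aliquot should cost little or nothing, even with a thaw or two. Without a serious freezer failure, I can't get near a loss that large.

Next I wonder about running a different kit lot years later. The units are scaled to the kit's calibrator, which absorbs much of the change, leaving perhaps 10–20% variation as a rough estimate. That could flip a result of 22, and borderline samples selected for being positive do tend to slip back on repeat. But these ten truly had 35–50 units, so they have a comfortable margin.

Does the absence of myositis change anything? The well reports IgG bound to the Jo-1 antigen, whatever happened to the patient afterwards. Even if their antibodies later disappeared, these aliquots come from the original bleed and still contain what was circulating that day.

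So I'd expect all ten, or very nearly all, to read positive again at about 35–50 units, with assay scatter widening that to roughly 30–60. Their duplicates should agree closely, and the screen-negatives should stay below 20. I'd mix the thawed aliquots well and run them as planned. The repeat will show that the reactivity is reproducible, and it will take the chart review to identify these people as antibody-positive without myositis.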